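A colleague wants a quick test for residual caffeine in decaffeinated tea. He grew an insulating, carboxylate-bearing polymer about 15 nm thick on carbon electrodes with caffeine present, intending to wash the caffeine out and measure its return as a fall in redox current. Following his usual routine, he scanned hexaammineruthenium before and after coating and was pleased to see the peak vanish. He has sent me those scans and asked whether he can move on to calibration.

Most people would start as he did, with a fast probe that the film will not repel, and take complete blocking as approval. But the measurement uses the extracted film, which is more porous and may be half as thick. Hexaammineruthenium and ferrocenedimethanol can then react almost unhindered whether or not the sites are filled. Ferricyanide is the better first choice precisely because a thin anionic film tends to keep suppressing it.

I would ask him to proceed as follows.

1. Make films identically with and without caffeine. Record peaks when bare, coated, extracted (I₀) and after rebinding (I).
2. Find an extraction that preserves the barrier. Thirty minutes in stirred 0.1 M NaOH suits poly(indole-3-acetic acid), but needs checking on his polymer. I₀ should rise substantially and remain clearly below bare. Full recovery suggests damage or the wrong probe.
3. Read in 10 mM ferricyanide in pH 7.4 phosphate buffer. Try differential pulse voltammetry from +0.55 to −0.30 V versus Ag/AgCl, using 100 mV, 50 ms pulses at 20 mV/s.
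4. Rinse with a fixed water volume, stir in probe-free sample until the response levels off, at roughly 30 minutes, then repeat the rinse and reading.
5. Compute S = (I₀ − I)/I₀. Select the probe and preparation by S and its lead over the control.
6. Calibrate both film types against log concentration, initially over 10–1000 nM, using fresh films unless reuse is validated. Similar slopes suggest largely nonspecific binding. Run blanks, spiked tea and relatives such as theobromine.

The preference for ferricyanide rests on one polymer with a different template, and the roles of charge repulsion and electron-transfer distance remain unresolved. He can check it by taking all three probes through the four stages, and should certainly do so if ferricyanide stays fully blocked after extraction.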